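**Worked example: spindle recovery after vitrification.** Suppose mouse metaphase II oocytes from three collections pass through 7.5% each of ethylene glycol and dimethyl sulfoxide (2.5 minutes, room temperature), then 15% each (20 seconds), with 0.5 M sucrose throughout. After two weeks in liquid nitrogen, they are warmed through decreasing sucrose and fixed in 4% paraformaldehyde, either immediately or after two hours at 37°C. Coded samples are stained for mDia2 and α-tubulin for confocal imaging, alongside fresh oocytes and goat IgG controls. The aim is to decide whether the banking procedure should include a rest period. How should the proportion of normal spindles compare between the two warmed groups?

Let's follow the spindle through the procedure. Its microtubules turn over continuously and are sensitive to temperature, so room-temperature handling and any cool dilution steps favour disassembly. Essentially nothing happens during two weeks in liquid nitrogen. Back at 37°C, a surviving mouse oocyte can regrow microtubules and refocus its poles in roughly one to two hours.

We should ask what the solutions do besides preventing ice. Sucrose shrinks the cell, here from the first step, while ethylene glycol and dimethyl sulfoxide can alter microtubule assembly and raise intracellular calcium. Some abnormalities could therefore come from exposure alone. To erase the benefit of resting, however, that injury would have to be largely irreversible or activate many oocytes, which is unlikely after 2.5 minutes plus 20 seconds. Our decision also concerns the whole banking procedure, and both warmed groups receive the same solutions. We would need an exposure-only group only to blame cooling specifically.

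Could the immediate group look deceptively good? Cryoprotectants can stabilize microtubules, so some spindles may survive vitrification intact. We fix after the sucrose series, though, when that protection is washing out and the cell has just changed volume again. Good preservation with warm handling could narrow the gap, but gives us little reason to expect a reversal.

Then we have fixation and staining. Cold paraformaldehyde could cost us some microtubules before crosslinking finishes, so we use the same warm fixative for every group. Fresh oocytes would expose any substantial fixation or mounting damage. The antibodies arrive after fixation and cannot affect recovery, and goat IgG reports background for the corresponding goat antibody.

We should expect a higher proportion of normal spindles after two hours at 37°C, approaching the fresh value without necessarily reaching it. We score bipolar shape by α-tubulin, with polar mDia2 as supporting evidence, and that result would support including the rest period.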